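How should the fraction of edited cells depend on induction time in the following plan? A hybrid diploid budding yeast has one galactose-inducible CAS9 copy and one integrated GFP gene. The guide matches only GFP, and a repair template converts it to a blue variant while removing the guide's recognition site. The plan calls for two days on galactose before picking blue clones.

Suppose each unedited cell converts with probability p per division. With equal growth, the unedited fraction after n divisions is (1 − p)^n, so the edited fraction is 1 − (1 − p)^n, which rises with time.

This reasoning requires edited cells to persist. When hybrid diploid yeast is cut at dispersed Ty1 repeats, targets remain after repair, and days of induction leave rare survivors that mostly lack CAS9. Here, conversion removes the only target, so an edited cell is finished with cutting. Induce for the two days and pick blue clones.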